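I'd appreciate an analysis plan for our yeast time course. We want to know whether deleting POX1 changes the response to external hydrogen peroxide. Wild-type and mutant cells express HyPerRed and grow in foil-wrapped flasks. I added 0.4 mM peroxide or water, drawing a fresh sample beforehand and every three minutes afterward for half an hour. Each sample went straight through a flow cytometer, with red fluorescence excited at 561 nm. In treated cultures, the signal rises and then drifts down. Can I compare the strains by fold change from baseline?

Yes, fold change from baseline suits this experiment.

It becomes misleading when cells carrying HyPerRed sit under blue light for minutes. Accumulated bleaching can then drive fluorescence down while peroxide goes up, and you have to divide by an insensitive C199S control given the same exposure. Your cultures stay in foil, and each measured cell crosses the laser once, for microseconds. Late samples have had no more light than early ones, so there is no accumulating bleaching to correct.

1. Gate single cells by scatter, applying the same rules to every sample. Confirm that detector settings stayed fixed and that the brightest cells remain on scale.

2. Take the median red fluorescence of each sample. Subtract the median of matching cells that carry no sensor.

3. For each flask, calculate f(t) = F(t)/F(before). Using its own baseline allows for differences in starting expression between strains.

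4. Plot the treated and water-only cultures together for each strain. The water curves will show whether growth or handling shifts the signal over the half hour.

5. Summarize each treated flask by its peak fold change and, if the recording lasts long enough, the time taken to return halfway to baseline. Your sampling interval limits how precisely you can locate the peak.

6. Compare these summaries between strains across independently grown cultures, and report the differences with confidence intervals. Count each culture as one replicate, however many events you collected.

If the water controls are steady, read the rise as sensor oxidation and the decline as its return toward the reduced state. A slower decline in the mutant would suggest slower recovery. Keep in mind that HyPerRed brightens only about twofold at most, so equal peaks near that ceiling could reflect saturation, which a lower dose would reveal. Report the results as relative responses rather than intracellular concentrations.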